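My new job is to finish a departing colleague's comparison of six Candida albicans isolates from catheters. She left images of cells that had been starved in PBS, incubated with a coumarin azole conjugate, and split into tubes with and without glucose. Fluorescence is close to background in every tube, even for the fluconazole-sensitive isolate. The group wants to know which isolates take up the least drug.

Uniformly blank images arise when this conjugate is loaded as though it were rhodamine. Cells in buffer can fail to stain whatever their pumps are doing, probably because they are not growing, and sugar does not rescue them. So I cannot rank these.

I will regrow the isolates in YPAD for two hours and dose those cultures directly at 1 µM. The sensitive isolate must stain before darkness means anything. I will image at intervals up to two hours, since longer treatment may permeabilize cells and inflate uptake.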